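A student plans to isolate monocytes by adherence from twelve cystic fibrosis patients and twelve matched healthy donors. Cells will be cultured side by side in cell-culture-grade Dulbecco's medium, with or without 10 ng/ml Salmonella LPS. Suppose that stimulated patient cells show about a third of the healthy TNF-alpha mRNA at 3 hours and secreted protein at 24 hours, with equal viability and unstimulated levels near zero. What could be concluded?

TNF-alpha mRNA at 3 hours reflects the early response to LPS, and protein at 24 hours reflects accumulated output. Both fall by a similar amount, which places the difference at or before transcript accumulation. Equal viability rules out cell death as the explanation.

Could stray endotoxin in the medium have made the cells tolerant before they were challenged? Cell-culture-grade medium normally contains very little, both groups share it, and an active dose would be expected to induce TNF-alpha in the unstimulated wells, where levels are near zero. It is therefore not a credible cause of a threefold difference between the groups.

The student could conclude that monocytes from these cystic fibrosis patients have a blunted TNF-alpha response to LPS, about a third of that in matched healthy donors at both the mRNA and protein levels. This describes the cells as they come from the patients, and leaves open whether the cause is the CFTR defect itself or exposure to chronic infection and its treatment.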